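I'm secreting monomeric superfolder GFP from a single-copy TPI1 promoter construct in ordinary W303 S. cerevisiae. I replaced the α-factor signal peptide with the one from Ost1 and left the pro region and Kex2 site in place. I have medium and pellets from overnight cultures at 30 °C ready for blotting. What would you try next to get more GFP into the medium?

The pro region you retained is probably costing you yield. It chiefly helped GFP enter the endoplasmic reticulum posttranslationally, and Ost1 now delivers it during translation. Export from that compartment is quicker with the hybrid, which does well in Pichia, but your strain's Vps10 diverts more of it to the vacuole.

Delete the pro region, Kex2 site and spacer, preserving signal cleavage. Findings elsewhere are inconsistent, so blot old and new strains together. Should you change proteins, even to another color, test both leaders and the complete α-factor leader for yield and processing.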